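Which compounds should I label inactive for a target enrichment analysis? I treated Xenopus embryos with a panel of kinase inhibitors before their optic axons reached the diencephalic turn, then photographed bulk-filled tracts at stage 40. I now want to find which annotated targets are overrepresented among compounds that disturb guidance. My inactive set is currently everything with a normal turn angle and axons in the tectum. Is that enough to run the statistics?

Rescore first, because your inactive set may contain hits. Often many axons halt at the turn while the others reach the tectum at a normal angle. For every good fill, blinded and using fixed landmarks and edge rules, divide the widest width beyond the turn by the width at the turn. Use zero if axons arrive but none cross. Expect roughly 1 in controls. Flag compounds that fall clearly below their sibling controls, then confirm real thinning with endings at the bend. Add these to your misrouting hits before testing enrichment.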